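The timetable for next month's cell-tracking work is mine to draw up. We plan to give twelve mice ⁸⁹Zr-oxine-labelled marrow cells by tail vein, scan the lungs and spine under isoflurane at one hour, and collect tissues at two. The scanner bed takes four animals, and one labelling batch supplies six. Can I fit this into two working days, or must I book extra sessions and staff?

The timetable depends on whether I can read a label as its carrier. Wherever the two have time to separate, signal builds up in places the carrier never reached. In scans spread over days, zirconium from dying cells accumulates in bone and passes for homing. Controls only expose that, so I would need staff to give deferoxamine before the cells and three times daily afterwards.

But that accumulation takes time, and these mice are finished at two hours. Chelation makes little difference to ⁸⁹Zr distribution during the first four, so there is little for it to remove.

Two days will do. I'll book one batch each morning, inject two staggered sets of three mice, and scan and dissect each set on schedule, with the usual staff and no chelator.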